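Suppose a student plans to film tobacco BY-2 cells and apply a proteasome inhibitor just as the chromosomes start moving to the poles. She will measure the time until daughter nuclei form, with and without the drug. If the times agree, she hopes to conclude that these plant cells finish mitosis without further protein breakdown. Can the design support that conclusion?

Not by itself. Let L be the time from dosing to anaphase onset, D the delay until inhibition suffices, and T the time after onset when exit becomes unstoppable. Arrest requires D < L + T. With L = 0, normal exit could simply mean that D exceeds T.

Onset dosing with MG132 fails in Drosophila S2 cells, probably this way, so it is a risk in tobacco. She should therefore vary L: dose marked metaphase cells alongside vehicle controls and plot outcome against L. If normal exits give way to anaphase arrests, she should use that later window, accepting losses to metaphase arrest.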